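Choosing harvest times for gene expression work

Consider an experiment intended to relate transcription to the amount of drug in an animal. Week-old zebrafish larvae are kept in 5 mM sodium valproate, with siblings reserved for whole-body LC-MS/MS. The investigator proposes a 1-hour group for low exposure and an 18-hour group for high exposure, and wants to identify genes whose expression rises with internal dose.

Soak length is standing in for dose here, in animals whose livers and kidneys already work. That substitution assumes continued accumulation, yet uptake and elimination can both change with time. Overnight valproate may be only a third of the 1-hour level, or about 1% of the bath. The labels "low" and "high" would then be reversed, along with the sign of every inferred dose relationship.

Because laboratories have obtained mixed results, establish the local time course before sequencing.

1. Collect pools of six or more larvae at 5 and 30 minutes and at 1, 3, 8 and 18 hours, on three separate days.
2. Rinse for 15 seconds in 1% bovine serum albumin, including a briefly dipped control.
3. Quantify against matrix standards representing 5–500 µM in tissue.
4. Rank the groups by measured concentration.

If levels fall, examine the final bath and larval health, since toxicity also alters transcription. To separate dose from duration, compare several bath concentrations at one harvest time and measure the internal level for each.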